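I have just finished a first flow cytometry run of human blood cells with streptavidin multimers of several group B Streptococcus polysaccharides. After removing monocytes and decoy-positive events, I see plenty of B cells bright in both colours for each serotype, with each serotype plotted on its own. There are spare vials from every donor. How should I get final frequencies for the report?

Plot the serotypes against one another first, because the same cells may be appearing in several totals. All these polysaccharides are sialylated, and certain B cells bind them apparently via Siglecs. That attachment is to the sugar, so your monocyte, decoy and two-colour filters miss it. Simply deleting those cells could also cost you specific ones.

Thaw the spare vials and repeat the stain with one change. Between the surface antibodies and the multimers, put in **10 µg/mL of unlabelled Siglec-9 antibody**. A reasonable, though unvalidated, schedule is 15–20 minutes on ice, going straight on to the 30-minute multimer incubation.

With a distinct dye pair per serotype, **report the fraction of B cells positive for that pair alone**. Give anything still binding several serotypes its own row, as it may reflect real cross-reactivity.

Leave part of each vial unblocked, since the evidence for this step is sparse. Blocking should thin out the shared population and preserve the single-serotype ones. No standard factor exists for rescaling your first run.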